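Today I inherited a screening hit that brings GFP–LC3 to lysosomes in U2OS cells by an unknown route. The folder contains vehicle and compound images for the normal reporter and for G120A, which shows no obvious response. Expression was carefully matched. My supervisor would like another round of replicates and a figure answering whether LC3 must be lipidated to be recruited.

What else could keep G120A diffuse? These cells contain endogenous lipidated LC3, which might win the binding sites. Replicates and matched expression leave that possibility untouched, so my effort should go into ATG5 knockouts.

First I'll verify that the knockout has no LC3-II, even after chloroquine. Then I'll put each reporter separately into knockout and parental cells and apply vehicle, compound or two hours of starvation, giving twelve groups. Only parental cells with normal GFP–LC3 should respond to starvation. My readout is treated minus vehicle puncta per cell within each combination, because p62 aggregates can raise the knockout baseline.

Recruitment of both reporters to knockout lysosomes would mean lipidation is unnecessary. I'd follow that with saponin extraction, blotting for compound-dependent retention of endogenous LC3-I against a membrane protein. A response confined to the normal reporter in parental cells would support dependence, provided the knockouts still form the target lysosomes.

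Nobody knows how often chemicals produce this masking, so the simple answer may hold. For now, my legend will call the requirement unresolved.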